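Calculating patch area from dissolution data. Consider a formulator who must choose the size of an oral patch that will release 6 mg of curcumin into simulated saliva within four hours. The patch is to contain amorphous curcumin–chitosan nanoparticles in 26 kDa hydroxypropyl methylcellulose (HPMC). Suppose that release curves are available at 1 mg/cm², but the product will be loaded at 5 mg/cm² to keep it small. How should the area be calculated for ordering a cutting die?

Measure the mass released per square centimetre at 5 mg/cm² before calculating any area. Run the 1 mg/cm² film alongside as a control. If q is the four-hour release in mg/cm² at the product's loading, the required area is 6 mg divided by q.

Multiplying the weaker film's q by five gives a patch that is far too small. Even using its q unchanged undersizes the patch, because this formulation releases less total curcumin at the higher loading. Only a few percent of the dose is released, which implies a patch of tens of square centimetres.

A compact patch therefore calls for a different matrix. Hydroxypropyl starch releases most of the dose from these particles, although the reason for its advantage is unsettled. Prepare it at 15% w/v, pregelatinized at 80 °C, with 5% w/w glycerol. Cast a 4 mm liquid layer and dry it at 60 °C for 3 hours. This thicker film narrowly misses the content uniformity limit and shows some crystallization in accelerated storage, so both need attention before a dose is specified.

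Order the die only after measuring q for the starch film at 5 mg/cm².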